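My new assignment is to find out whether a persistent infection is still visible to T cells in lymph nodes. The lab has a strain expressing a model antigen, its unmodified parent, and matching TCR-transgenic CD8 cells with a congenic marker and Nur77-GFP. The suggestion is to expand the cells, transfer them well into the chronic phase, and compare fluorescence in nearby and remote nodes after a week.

What would I conclude if the fluorescence were uniform? I could say very little. Previously cultured cells might retain GFP, induce it without antigen, or lose it after an early encounter. I cannot assume this happens in every model, but I need a lasting record of stimulation, and division provides one.

So I will stain with CellTrace Violet once expansion is finished, then inject straight away. At harvest, the congenic marker will find my donors, and host CD8 cells will show me where fully diluted cells sit. My score is fully diluted donors over all recovered donors, times 100. It will not tell me what fraction of the injected cells responded.

Next I need a true negative. Remote nodes may hold old antigen or recirculating cells, and uninfected animals lack the inflammation. That leaves mice given the parent strain on the same day. I will subtract their mean score node by node and look for a positive gap across experiments, treating each as a block. GFP gets a say only if it also distinguishes those groups.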